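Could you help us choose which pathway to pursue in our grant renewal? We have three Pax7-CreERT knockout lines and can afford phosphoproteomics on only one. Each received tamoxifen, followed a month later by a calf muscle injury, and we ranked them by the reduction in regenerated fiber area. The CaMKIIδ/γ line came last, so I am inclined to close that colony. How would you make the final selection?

CaMKII can linger in dormant satellite cells at least three months beyond tamoxifen, so last place may reflect residual protein. That evidence is preliminary, so blot freshly isolated satellite cells from each induced line for its target. Wherever protein remains, use an initial injury to dilute it through proliferation, treating controls alike. After eight weeks of rebuilding, verify depletion by blotting myoblasts from spare injured animals. Then injure that muscle again in the rest and measure fiber area on day 14. Keep the colony, and choose once every line has been tested without its protein.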